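MK-8722 is meant to switch on the energy sensor AMPK by binding it directly. At high doses it also impairs mitochondria, and the resulting energy stress activates the same sensor, so direct activation gets too much credit.

Reserpine is meant to expose bacterial drug pumps by blocking them and restoring antibiotic sensitivity. But the customary dose itself slows Mycoplasma hyopneumoniae, which can suggest pumping where there is none. In both cases, harm pushes the readout the way the experimenter hoped.

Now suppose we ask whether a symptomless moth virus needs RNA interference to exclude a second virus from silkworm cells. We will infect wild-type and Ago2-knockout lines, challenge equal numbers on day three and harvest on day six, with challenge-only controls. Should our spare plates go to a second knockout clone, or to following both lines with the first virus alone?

Notice that "symptomless" describes cells with their defences intact, and an exposure taken beyond its known tolerance can disable what we measure with. The first virus is our drug, and a low challenger titre is our hoped-for signal. Injured knockouts could supply that signal, persuading us that Ago2 is unnecessary. A second clone could simply repeat the error.

For silkworm cells we have to check. In mosquito cells lacking RNA interference, though, an ordinarily harmless insect-specific flavivirus can cause severe damage that probably masquerades as exclusion. Equal cell numbers miss damage arising after challenge, and challenge-only wells never meet the first virus.

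So take the second option. Inspect the cells and measure MTT viability through day six, relative to each line's own mock. Unlike a drug, a virus multiplies, so don't count on a smaller dose. We need comparable viability before calling Ago2 dispensable.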